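When a probe must cross a barrier, differences between barriers can pass for differences between targets. Consider staining whole insect glands for fat. One species' gland wall admits the dye and another's excludes it, so the second seems to have lost its fatty secretion during evolution. More specimens merely repeat the error, whereas puncturing the wall reveals the contents.

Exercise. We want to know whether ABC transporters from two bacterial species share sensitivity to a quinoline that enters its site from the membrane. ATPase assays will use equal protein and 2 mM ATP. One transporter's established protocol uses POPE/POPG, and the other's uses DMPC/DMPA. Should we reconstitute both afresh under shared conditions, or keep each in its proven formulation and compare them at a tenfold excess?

Solution. The two bilayers are like the two gland walls, and the inhibitor is the dye. With separate formulations, the protein in DMPC/DMPA could seem to have lost its drug pocket when only its surroundings differ.

Even for a single transporter, the effective excess can rise from about tenfold in native-like POPE/POPG to about 300-fold in DMPC/DMPA. Exclusion is established for the gland but only suspected here, and a hole in a liposome wouldn't expose the pocket.

Take the first course. Put each protein into POPE/POPG (4:1), with DMPC/DMPA (9:1) alongside, at one lipid-to-protein ratio, and confirm activity. Preincubate for an hour with inhibitor from equimolar to at least 300-fold, normalise to matching solvent controls, and compare species only within the same lipids.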